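A hasty reader, seeing that disease genes have unusual network connections, would attribute it all to disease. Yet these genes come disproportionately from functions that are unusually wired in any case. Against other genes with the same functions, they generally look less remarkable.

A high ALPS index on brain MRI invites a similar mistake. It suggests freer water movement beside vessels, but crossing nerve fibres raise it too. In both examples, an accompanying trait supplies part of the apparent effect.

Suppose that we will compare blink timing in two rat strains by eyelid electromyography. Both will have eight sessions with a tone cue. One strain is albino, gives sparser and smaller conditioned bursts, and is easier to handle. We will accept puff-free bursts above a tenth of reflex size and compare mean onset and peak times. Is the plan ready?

The strains are unequal in a quantity that can enter the timing score and create a gap unaided.

| Case | Claimed property | Accompanying trait |
|---|---|---|
| Genes | Disease-specific wiring | Functional mix |
| MRI | Movement beside vessels | Crossing fibres |
| Rats | Poor timing | Larger share of random twitches |

The weaker strain's latencies may be scattered and biased toward mid-window, and so be misread as mistimed. This is established for mouse lid closure, but needs checking in rat muscle signals.

Amend the plan before running it. Count detections during stimulus-free periods, and examine amplitude against latency for small bursts at arbitrary times. Add each trial's amplitude to the main mixed models for onset and peak, after confirming that the strains overlap in burst size. Keep the unadjusted comparison beside them, and look for a difference among large, similarly sized bursts before concluding that timing differs.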